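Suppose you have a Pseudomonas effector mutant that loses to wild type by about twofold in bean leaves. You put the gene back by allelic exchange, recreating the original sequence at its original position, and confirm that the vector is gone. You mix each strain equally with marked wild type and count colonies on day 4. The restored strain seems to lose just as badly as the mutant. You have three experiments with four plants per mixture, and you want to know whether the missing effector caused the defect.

The usual approach is to judge rescue on the day the defect shows, and its flaw appears when the gene is supplied on a plasmid. Even with a native promoter, plasmid rescue can be absent at day 4 and look complete only around day 14. The evidence is limited, and altered dosage or expression is only a suspected cause, but with a plasmid you should sample well into the plateau before declaring failure.

Now look at how our strain was made. The gene is back in its own place, in its normal copy number, with its normal regulation. If the deletion was the only change, this strain is simply wild type again and should behave that way from the start. Day 4 is a fair test, so we proceed as usual.

First, take the ratio of test strain to wild type in each leaf and divide it by the ratio in the inoculum. That is your competitive index. Second, take logs and estimate each strain's mean and confidence interval, allowing for differences between experiments. Third, confirm that the mutant's index is below 1, and that the marker alone does not shift the competition.

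Fourth, compare the restored strain both with the mutant and with 1. If it beats the mutant and sits tightly around 1, the repair has removed the defect. If it beats the mutant but remains below 1, the deletion explains only part. If the interval covers both the mutant's value and 1, you need more replication.

Finally, suppose the first impression holds, and the restored strain is clearly below 1 and close to the mutant. Believe that result. The defect has survived an exact repair, so the likely cause is another change in the strain's background. Sequence the genome and remake the deletion from a fresh wild-type stock. Keeping the plants another ten days would not explain why a supposedly wild-type strain was losing on day 4.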